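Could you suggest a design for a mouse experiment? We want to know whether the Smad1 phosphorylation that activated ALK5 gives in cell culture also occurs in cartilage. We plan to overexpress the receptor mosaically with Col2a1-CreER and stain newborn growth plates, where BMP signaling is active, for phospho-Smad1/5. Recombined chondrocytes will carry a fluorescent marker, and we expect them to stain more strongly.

Look for dimming too. Activated Baboon, a fly relative, increases phospho-Mad in cultured cells overexpressing Mad but extinguishes it in the larval wing pouch, and ALK5 might behave similarly.

In the normally brightest zone, compare marked-to-unmarked intensity ratios with those of littermates carrying only Cre and marker, stained together. A drop indicates BMP inhibition without excluding Smad1 phosphorylation by ALK5.

Then remove the preferred substrates, Smad2/3, with and without the transgene, and repeat with BMP type I receptors depleted. Accept that ALK5 can act on Smad1 in cartilage if transgene-dependent signal survives.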